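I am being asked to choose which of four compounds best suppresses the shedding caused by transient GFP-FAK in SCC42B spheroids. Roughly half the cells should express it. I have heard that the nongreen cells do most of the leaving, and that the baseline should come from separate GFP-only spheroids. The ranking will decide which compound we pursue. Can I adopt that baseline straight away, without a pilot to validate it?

Yes, I can. The effect is established for this construct and line, and comparing green with nongreen cells would make FAK look protective, undermining my ranking.

For every compound and vehicle, I need GFP-only spheroids matched for size and transfection efficiency. I will divide detached cells by counted cells, then subtract control from test within each independent transfection, for all cells, green cells and nongreen cells. I will skip the pilot and rank compounds by how much they shrink the overall excess relative to vehicle.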